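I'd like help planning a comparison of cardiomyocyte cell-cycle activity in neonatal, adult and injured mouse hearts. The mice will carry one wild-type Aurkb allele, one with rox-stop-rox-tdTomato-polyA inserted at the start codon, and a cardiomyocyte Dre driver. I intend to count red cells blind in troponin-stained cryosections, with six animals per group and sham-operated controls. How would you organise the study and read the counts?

I'll begin with what makes a cell red. Dre removes the stop in cardiomyocytes, and tdTomato is then made when the Aurkb promoter is active. The protein is stable enough to linger for days, so I am counting current or recent Aurkb transcription. Binucleating and polyploidising cells can qualify too. That would matter for a claim about new myocytes, but it suits a comparison of cell-cycle activity.

Could the insertion disturb that activity? It probably disables one Aurkb copy, but the wild-type copy remains. Halving the dose would have to substantially alter cell-cycle entry, and differently between groups, to change the comparison. That seems unlikely: one copy generally supports normal heart development, Aurora B acts mainly in mitosis, and all groups share the genotype.

What would I see if no myocytes were cycling? Adult lipofuscin, blood and necrotic fibres could still glow, which matters when true positives are rare. However, these signals are usually granular or visible across several channels, unlike diffuse tdTomato in an intact, nucleated, troponin-positive cell. A few injured reporter-negative hearts would set the threshold. Cycling fibroblasts and leukocytes should stay dark because they retain the stop.

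I would go ahead with six animals per group, using a fixed neonatal age such as day one to three, uninjured adults, and injured and matched sham adults collected together, perhaps at seven days. I would fix before freezing to retain soluble tdTomato, put troponin in a well-separated channel, and add nuclear and membrane stains. For each animal I would report the percentage of cardiomyocytes that are red, scoring border and remote zones separately and sampling many thousands of adult cells. I expect the highest fraction in neonates, almost none in adults and shams, and at most a small rise near the injury. I would read these as differences in recent cell-cycle activity, without equating them with completed division.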